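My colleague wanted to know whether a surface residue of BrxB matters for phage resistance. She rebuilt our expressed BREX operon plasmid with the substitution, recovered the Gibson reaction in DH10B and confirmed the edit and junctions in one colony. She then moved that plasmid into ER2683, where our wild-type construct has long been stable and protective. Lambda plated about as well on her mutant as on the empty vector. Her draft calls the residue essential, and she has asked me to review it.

The complete operon passed through DH10B before it was assayed, and most of it was never sequenced. BREX assemblies recovered in that strain can carry inactivating mutations far from the edit, plausibly because cells with a working system are at a disadvantage. Such damage could remove all protection even if her substitution were harmless, so the conclusion is premature.

She should sequence the whole existing plasmid, then repeat the assembly and transform it directly into ER2683, which is known to maintain our system. Retransforming the old miniprep would preserve any damage. She should fully sequence several new clones and keep a correct one in that host.

The host effect is not established for every operon, so a parallel wild-type assembly in DH10B would be informative. Assorted lesions in both constructs would point to the strain.

Finally, she should assay the verified mutant with wild type, empty vector and a brxB deletion in at least three biological replicates, dividing the empty-vector titre by each test titre. Only then can lost protection be attributed to her substitution.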